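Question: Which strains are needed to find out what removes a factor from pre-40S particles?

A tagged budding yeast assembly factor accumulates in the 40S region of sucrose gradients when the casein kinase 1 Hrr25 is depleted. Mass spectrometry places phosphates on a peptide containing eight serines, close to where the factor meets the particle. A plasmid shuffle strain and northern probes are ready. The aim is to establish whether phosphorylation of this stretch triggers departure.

Build partial alanine mutants in the same round as the eight-alanine mutant. The serines may contribute to binding as well as receive phosphates. Losing a few can block the release signal, while losing all eight may loosen binding enough that no signal is needed. The full mutant can then look entirely normal.

1. Choose a core using conservation, mapped sites and kinase consensus. For Hrr25, look for serines spaced three residues apart. Change these to alanine together.
2. Add overlapping pairs within the core, and the core plus one neighbouring serine. Mutate just the remaining serines to probe their contribution to binding.
3. If no core stands out, mutate the first four, the last four and the middle four.
4. Make the full mutant and a phosphomimetic with glutamates at the core positions. Test every construct whatever the full mutant does.
5. Compare growth and gradient distribution with the wild type and, if viable, the deletion. Follow the strongest retention, regardless of substitution count.
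6. Confirm that the raised bound fraction comes with stalled maturation, such as accumulation of 20S pre-rRNA. Overexpressing a trapped factor may also inhibit wild-type cells. The matching phosphomimetic should relieve these effects, although glutamate sometimes fails to imitate phosphate.
7. Assay partial and full mutants with purified kinase. If the full mutant takes up less phosphate yet grows better, suspect bypass. Check whether it washes off particles at lower salt or keeps leaving after Hrr25 depletion.
8. If defects are slight, combine the partial mutants with a mild mutation in a neighbouring subunit that helps displace the factor.

The evidence for masking comes from one protein, and weaker binding was inferred. Neither its frequency nor the best subset size is known. Keep the full mutant because truly redundant sites may show a defect only when all are gone.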